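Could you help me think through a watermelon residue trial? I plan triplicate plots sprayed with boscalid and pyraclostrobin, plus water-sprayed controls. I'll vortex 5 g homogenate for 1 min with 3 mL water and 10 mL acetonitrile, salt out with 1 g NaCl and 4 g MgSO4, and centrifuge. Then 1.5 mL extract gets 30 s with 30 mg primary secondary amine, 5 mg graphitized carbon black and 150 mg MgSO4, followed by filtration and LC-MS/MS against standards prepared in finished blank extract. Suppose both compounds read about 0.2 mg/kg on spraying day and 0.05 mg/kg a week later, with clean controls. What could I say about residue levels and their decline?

Let's follow the residues through the tube and ask where we could lose them. Both fungicides are neutral, moderately lipophilic and readily soluble in acetonitrile. Watermelon has almost no fat to hold them back, so a minute's vortexing should work if the rind is finely homogenised. The water disperses the sample, and the salts drive both compounds into the organic layer. Magnesium sulfate releases heat as it hydrates, but brief warming at melon pH should not degrade either.

Could cleanup remove them? Primary secondary amine binds acids and sugars and raises the pH, but neither compound is acidic, and contact is too brief for much hydrolysis. Graphitized carbon is the better suspect because it binds flat aromatic molecules. However, neither fungicide is rigidly planar, and 5 mg in 1.5 mL is a light dose. Acetonitrile also keeps adsorption to the tubes and filter small.

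Our standards correct for ion suppression but not these losses, since they enter after cleanup. So how much could that matter? Even at 80% recovery, the true values would be 0.25 and about 0.06 mg/kg, with the same proportional decline. To invent that decline, recovery would have to fall fourfold in a week, which is implausible even as residues move into the wax. Routine blank homogenates spiked before extraction will document recovery.

We can therefore report about 0.2 mg/kg of each parent compound on spraying day and 0.05 mg/kg a week later, a real fall of about 75%, with clean controls tying the residues to the spray. That gives a rough half-life of 3.5 days if we assume first-order behaviour, which two dates cannot test. We should call it dissipation, since it includes weathering and dilution by fruit growth, and state whether the homogenate was whole fruit or flesh.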